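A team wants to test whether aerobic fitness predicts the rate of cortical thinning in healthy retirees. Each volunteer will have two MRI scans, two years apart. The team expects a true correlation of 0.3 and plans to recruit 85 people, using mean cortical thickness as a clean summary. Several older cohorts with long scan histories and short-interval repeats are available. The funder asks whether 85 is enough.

Each thinning rate comes from subtracting two imperfect measurements, so it combines biological change with errors from both visits.

**1. Does averaging the cortex make those errors negligible?**

No. It reduces true slope variance and error variance by similar proportions. Expect reliability around that of a middling region, or slightly better, which is poor over two years.

**2. How should the team estimate that reliability?**

Process the older cohorts longitudinally. Obtain S, the variance of annual percentage slopes adjusted for age, sex and scanner, from people with at least four scans spanning over four years. Obtain E by halving the variance of percentage differences between scans days to weeks apart. For this schedule, reliability is S/(S + E/2). Repeat across cohorts, since estimates transfer poorly.

**3. What does this mean for recruitment?**

The observable correlation is the true one multiplied by the square root of reliability. If reliability were 0.2, then 0.3 would become about 0.13, requiring roughly five times as many volunteers. Waiting four years would raise that reliability to 0.5.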